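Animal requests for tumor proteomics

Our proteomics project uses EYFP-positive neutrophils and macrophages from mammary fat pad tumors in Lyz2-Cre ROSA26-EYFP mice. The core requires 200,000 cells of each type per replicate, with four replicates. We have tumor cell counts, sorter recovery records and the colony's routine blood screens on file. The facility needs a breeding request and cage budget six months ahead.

Budget on the reporter marking one fifth of tumor neutrophils and half of tumor macrophages. Using the blood screens could leave you three- to fourfold short of neutrophils.

1. Enter provisional fractions of 0.2 and 0.5, even for Cre homozygotes, because a second copy cannot be relied on to help. The 0.5 also covers monocytes and CD11b+ dendritic cells.
2. Calculate yield as live target cells × labeled fraction × sort recovery. With 250,000 neutrophils and 0.6 recovery, one mouse supplies 30,000.
3. Divide the requirement by the yield and round up. Here that means seven mice per replicate, or 28 altogether. Repeat for macrophages and request the larger number.
4. Revise the request after a pilot at the harvest age, since these defaults reflect one model and reports conflict. Gate on surface markers before reading EYFP against a tumor-bearing mouse without Cre.
5. Collect matching blood and lung. Expect better neutrophil labeling in lung than in tumor. Nearly complete alveolar macrophage labeling saves you from rebuilding a sound colony.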